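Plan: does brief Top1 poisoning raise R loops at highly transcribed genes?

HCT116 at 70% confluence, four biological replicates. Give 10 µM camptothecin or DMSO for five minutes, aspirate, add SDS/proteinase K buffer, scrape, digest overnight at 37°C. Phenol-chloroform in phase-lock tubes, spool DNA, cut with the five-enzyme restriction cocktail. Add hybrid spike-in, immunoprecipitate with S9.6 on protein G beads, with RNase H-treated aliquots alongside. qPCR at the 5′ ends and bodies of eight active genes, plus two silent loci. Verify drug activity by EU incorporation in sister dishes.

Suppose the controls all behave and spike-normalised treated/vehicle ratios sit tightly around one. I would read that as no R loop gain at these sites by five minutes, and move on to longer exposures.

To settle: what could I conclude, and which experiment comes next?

Picture what has to happen between the dish and the antibody. This method works well for long, stable hybrids that survive deproteinisation, a night at 37°C and restriction digestion without fixation. We need any newly induced R loops to survive that too.

After five minutes of camptothecin, they may not. New hybrids could be short structures near promoters, held open by negative supercoiling and stalled polymerase. Lysis removes the proteins, and SDS converts trapped Top1 complexes into permanent nicks, letting nearby DNA relax. The displaced strand can then reanneal and push the RNA out. We could lose the induced population while retaining the stable background, which would give ratios tightly around one.

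Would our controls notice? The spike-in arrives after extraction and digestion, so it only reports on later steps. RNase H shows that the surviving signal is hybrid, the silent loci establish background, and EU shows that the drug affected transcription. All could behave perfectly despite that loss.

Other worries carry less weight. Camptothecin trapping reverses quickly on washout, but we lyse directly without washing. Five minutes at 10 µM should be ample to trap Top1. Restriction fragments can blur a local gain with a neighbouring loss, although sampling both 5′ ends and bodies partly addresses this. Longer exposures would resolve neither blurring nor survival, and could miss an early pulse as transcription shuts down.

I would conclude only that hybrids surviving this extraction show no net gain on these fragments. I am confident that the stronger reading risks a false negative, though unsure whether a fragile population actually exists. Before extending the exposure, we should repeat the five-minute comparison with one change, capturing hybrids before extraction. Rapid crosslinking and chromatin immunoprecipitation of tagged, catalytically inactive RNase H1 at the same loci would do this, with a binding-defective version defining background. If that also stays flat while detecting the baseline signal, moving to longer exposures is reasonable.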